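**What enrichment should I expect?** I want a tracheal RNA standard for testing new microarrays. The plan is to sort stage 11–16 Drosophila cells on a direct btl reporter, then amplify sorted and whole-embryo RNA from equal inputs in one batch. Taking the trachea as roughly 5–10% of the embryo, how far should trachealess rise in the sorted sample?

**Best answer**

Most people would worry about amplification bias, but matched inputs processed together should largely cancel it.

I would look at the assumption that everything carrying your label is your target. When an identifier is shared, the measurement pools all its bearers. PCR on the last exons of mouse heart triadin overstates the long messenger this way, because a separate RNA includes those exons.

Your figures imply ten- to twentyfold enrichment only if the collected cells are all tracheal. Other fluorescent cells pull that down, and you might blame perfectly good arrays.

Expect nearer twofold. That figure rests on limited evidence, and also reflects gating and measurement. Still, btl is a poor label for sorting trachea, because it is active in amnioserosa, lateral ectoderm and endoderm on top of the familiar midline. Subtracting midline signal won't rescue your standard.

Try another enhancer, or require two labels that meet only in trachea. Inspect whole embryos at high gain, then run qPCR on a pilot sort. Accept the material only if tracheal markers rise well above those of every other labelled tissue.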